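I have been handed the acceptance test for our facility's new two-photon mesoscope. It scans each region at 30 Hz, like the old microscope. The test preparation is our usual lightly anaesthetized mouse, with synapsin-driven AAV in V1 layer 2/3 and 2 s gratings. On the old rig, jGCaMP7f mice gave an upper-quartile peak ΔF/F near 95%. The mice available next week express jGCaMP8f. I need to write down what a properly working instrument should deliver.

Normally I would reuse the old figure for another fast indicator, but that could fail a perfectly good microscope. Although jGCaMP8f, 8m and 8s all beat jGCaMP7f on single spikes, their 30 Hz grating peaks are roughly 0.4, 0.85 and 1.9 times as large. Brief peaks slip between frames, and fast signals probably accumulate less. I will therefore expect 95% × 0.4, or about 38%. That factor is thinly supported, so before fixing a pass mark I will image these same mice on the old rig, matching gratings, frame rate and analysis.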